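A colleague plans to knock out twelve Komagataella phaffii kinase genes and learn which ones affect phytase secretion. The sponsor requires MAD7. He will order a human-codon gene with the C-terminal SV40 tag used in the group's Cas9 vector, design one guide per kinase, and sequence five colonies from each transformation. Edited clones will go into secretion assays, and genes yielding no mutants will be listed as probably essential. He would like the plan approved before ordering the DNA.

Copying the tag from a trusted Cas9 vector is what nearly anyone would try first. On human-codon MAD7, however, the SV40 nuclear localization signal gives only a few percent disruption on average at GUT1, where the signal from the host's Set7 protein gives more than half. If the kinase loci share that penalty, five colonies will usually contain no mutant, and dispensable genes will land on his essential list while their effects on secretion go unseen.

The most valuable revision is to order the human-codon gene with one C-terminal Set7 signal in place of SV40. It costs little. He should decline any offer of host codon optimization, which can produce a construct that does not edit with Set7.

Next he should qualify the plasmid with a validated GUT1 guide. This means electroporating 100 ng of circular DNA, growing about 40 transformants in rich medium and stamping them onto buffered minimal plates with 1% glycerol. The share growing poorly after 48 hours at 28 °C is the disruption rate. Should knockouts or colonies be scarce, he should check the procedure with Cas9 and try a second MAD7 coding sequence with each signal.

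He should then design two or more guides per kinase beside TTTN motifs, for instance with 21-nucleotide spacers in the first quarter of each gene. Some guides never work, and many loci edit much less efficiently than GUT1 even with Set7, so he should save well over five colonies apiece.

Finally, he should check the reading frame of every mutant. About one MAD7-edited gene in three carries in-frame changes, and a kinase that remains functional could be wrongly cleared of any role in secretion.

Approve the order once it specifies Set7. Send only frameshift mutants to the phytase assay, and list genes without mutants as unresolved.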